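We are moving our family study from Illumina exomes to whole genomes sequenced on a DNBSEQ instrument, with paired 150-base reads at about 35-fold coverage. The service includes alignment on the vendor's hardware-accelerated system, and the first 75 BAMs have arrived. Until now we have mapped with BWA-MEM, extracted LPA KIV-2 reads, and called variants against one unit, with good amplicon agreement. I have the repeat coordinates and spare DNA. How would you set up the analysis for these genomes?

A short read from KIV-2 often fits several places almost equally well, whichever instrument produced it, so the first aligner determines whether it falls inside your coordinates. Extracting from the vendor's BAMs would adopt those decisions. Your single-unit alignment could not restore excluded reads, and reads borrowed from neighboring kringles would generate false calls. Advertised agreement with BWA elsewhere in the genome does not settle this.

1. Request the raw FASTQs. Failing that, group each whole BAM by read name and export paired FASTQ, including unmapped reads.
2. Map all reads to the whole genome with your validated BWA version, options, and reference. This is the step to budget for.
3. Apply your strict, subtype-matched boundaries, retaining multimappers. Recalibrate any subtype count threshold on comparably sequenced noncarriers.
4. Realign to one unit and call as before.
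5. Sequence repeat-specific amplicons from a subset and calculate F1 = 2TP/(2TP + FP + FN) by subtype, because your exome accuracy may not transfer to this platform.

I cannot predict how far this vendor's alignments will differ. Use them directly only if a subset run both ways produces matching calls.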